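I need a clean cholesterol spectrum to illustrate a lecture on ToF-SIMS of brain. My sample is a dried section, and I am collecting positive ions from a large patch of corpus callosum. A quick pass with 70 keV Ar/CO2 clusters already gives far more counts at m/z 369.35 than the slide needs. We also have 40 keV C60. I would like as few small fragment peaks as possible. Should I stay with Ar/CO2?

Yes, stay with Ar/CO2, because it fragments cholesterol less than C60 does. That choice becomes costly when counts are scarce, especially in single-pass maps of grey matter. For those, Ar/CO2 can give an almost empty image, and you would start with water clusters and check on spare tissue. You are summing a white-matter spectrum and already have signal to spare, so extra counts from C60 would bring unwanted fragments without helping. Acquire from a fresh patch, calibrate the mass scale, and label the slide with the beam and tissue region.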